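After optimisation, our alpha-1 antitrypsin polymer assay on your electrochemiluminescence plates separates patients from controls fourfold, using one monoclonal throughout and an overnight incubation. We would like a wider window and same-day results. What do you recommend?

I would first try a different antibody on one side of the sandwich. Capture with a polymer-selective monoclonal such as 2C1, and detect with a high-affinity, SULFO-TAG labelled antibody to total alpha-1 antitrypsin. With one clone throughout, capture and detection compete for the same epitope, so short polymers give little signal. If your clone also binds monomer, the large excess in plasma will occupy the capture surface too.

Compare both orientations against your present assay, starting with capture at 2 to 4 µg/mL and detector at 0.5 to 2 µg/mL. Coat the night before, then block for an hour, incubate samples for two hours and detect for one, all at room temperature with shaking at about 700 rpm. Run patient and control pools at 1:100, 1:1,000 and 1:10,000, with an overnight plate for reference, and choose on patient-to-control ratio and dilution linearity.

Include diluent alone and freshly size-purified monomer to see what limits the window. High diluent counts call for less detector or a different blocker, while monomer signal calls for more dilution or a more selective capture. If both are low but controls remain high, try a heterophilic antibody blocker, and check genotypes, since MZ carriers have circulating polymer.

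If you must keep one clone, try biotinylated capture on small-spot streptavidin plates with the same shaken schedule. Avoid speeding things up with heat, which can polymerise Z protein.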